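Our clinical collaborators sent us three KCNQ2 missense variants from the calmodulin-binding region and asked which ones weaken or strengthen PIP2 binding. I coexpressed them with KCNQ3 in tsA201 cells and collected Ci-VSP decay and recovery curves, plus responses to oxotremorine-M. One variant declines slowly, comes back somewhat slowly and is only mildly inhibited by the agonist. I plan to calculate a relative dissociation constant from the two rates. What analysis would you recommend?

Current falls and returns through a chain of events: enzymes remove or rebuild PIP2, lipid leaves or reaches the channel, and the gate responds. Your two rates blend these processes, so their ratio is no dissociation constant. Nor does oxotremorine settle matters, because delayed exchange might blunt that response too. Your resistant variant could actually need the most PIP2.

For now, tell the clinicians only that it is less sensitive to depletion. Then do the following.

1. Prepare wild type and all variants with identical channel DNA amounts and ratios, adding PIP5K to half the dishes to boost PIP2.
2. Collect absolute current densities at a saturating voltage.
3. Divide each boosted mean by its basal mean, and bootstrap the comparisons. A bigger quotient points toward weaker apparent affinity.
4. Verify surface expression. If a basal deficit disappears with PIP5K, report an increased PIP2 requirement, with slow decay and recovery as additional findings. If some deficit remains, leave that variant unranked.

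This mismatch has little precedent, and its mechanism is unproven. Back any consequential call with diC8-PIP2 titrations on inside-out patches.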